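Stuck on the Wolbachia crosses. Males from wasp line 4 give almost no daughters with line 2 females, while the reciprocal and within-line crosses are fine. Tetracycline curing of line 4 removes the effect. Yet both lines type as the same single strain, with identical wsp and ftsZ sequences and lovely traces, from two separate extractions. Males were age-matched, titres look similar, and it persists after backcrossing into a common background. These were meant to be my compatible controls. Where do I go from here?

My best bet is that line 4 carries a second incompatibility agent that my typing misses. The effect is one-way, curable and follows the cytoplasm, so there are three candidates, likeliest first.

- Line 4 may harbour another bacterium, particularly Cardinium, or possibly Spiroplasma or Rickettsiella. Wolbachia primers would miss it, and tetracycline could remove both together.
- It may carry a second Wolbachia strain. Clean traces can hide anything below roughly 10 to 20% of the product, and re-extracting won't fix a primer mismatch.
- The lines may each have one strain but differ in their cif genes, which change much faster than my markers reveal. Line 4 could have an extra pair, or line 2 could have lost function.

I'll start with Cardinium-specific PCR on the existing extracts, then about ten wasps of each sex per line, with cured line 4 and a positive control. Alongside that, I'll send ovary pools and an extraction blank for 16S amplicon sequencing. If only Wolbachia turns up, supergroup A and B specific PCRs and deep wsp amplicon sequencing come next, since 16S separates strains poorly. The fallback is shotgun sequencing of both lines to compare cifA and cifB, ideally with long reads because the prophage regions are repetitive.

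Meanwhile, I'll cross males of each line to cured females, with about 20 pairs per cross and cured males as controls. If line 2 males are compatible, their Wolbachia may be doing nothing, whereas incompatibility from both lines suggests that line 4 has an additional system. I'll confirm mating, since virgins also produce only sons, and count whole broods to distinguish dead daughters from conversion to males.

If a second infection appears, low-dose antibiotic followed by isofemale lines may separate it and show whether the effect follows it. For now, within-line crosses can be my compatible controls, and I'll freeze untreated wasps from both lines before curing anything else.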